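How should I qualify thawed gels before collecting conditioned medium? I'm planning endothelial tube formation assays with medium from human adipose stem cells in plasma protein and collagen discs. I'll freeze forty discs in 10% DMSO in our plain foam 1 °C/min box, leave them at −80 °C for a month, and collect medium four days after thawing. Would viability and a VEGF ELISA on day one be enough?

No, those two readings can both look fine in discs that will give you weak medium. Boxes with that rating vary about threefold in cooling time, and coreless foam can reach −80 °C within an hour. Your kind of disc secretes only about a quarter as much IL-8 by day four from a fast box as from a slow one. Density stalls and the dead fraction is around three times higher. Yet on day one viability matches and VEGF barely differs. IL-8 already differs by then, so add it.

Start by putting a temperature probe in a vial of medium, with the box loaded as you intend to use it. Time the drop from −10 to −40 °C on repeated runs. About half an hour or a little more means you can go on to a 96-hour pilot. If it is far quicker, include a slower, cored box in the pilot and share a single batch between the two. Speed hasn't been proved to be the culprit, so this tells you whether changing boxes helps.

For the pilot, grow 1 cm discs, seeded at 1.2 × 10⁵ cells/mL of gel, for 72 hours. Give them 20 minutes at about 5 °C in medium with 10% DMSO, already in the box, then freeze and store at −80 °C. Thaw to 37 °C, rinse in phosphate buffer and put each in 2 mL of medium.

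At 24 and 96 hours, run IL-8 and VEGF ELISAs and count total (Hoechst 33342) and dead (TO-PRO-3) nuclei in ten Z-stack fields. Note disc dimensions so that you don't read shrinkage as growth. Do the same for unfrozen discs from that batch.

You want death holding steady, cell numbers climbing and secretion building up, although it will trail the unfrozen discs. If both boxes manage that, keep yours. If the slower one wins, switch, and if both fail, revisit storage temperature or cryoprotectant. Then freeze your forty discs in the setup that passed.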